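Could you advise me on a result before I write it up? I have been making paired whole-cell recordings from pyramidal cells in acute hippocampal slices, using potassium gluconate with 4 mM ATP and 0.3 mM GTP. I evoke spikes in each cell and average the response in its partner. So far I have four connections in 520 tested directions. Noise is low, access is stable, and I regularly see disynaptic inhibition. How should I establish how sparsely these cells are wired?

A paired recording counts only synapses that still transmit after the pipettes have arrived. Approaching under pressure spills internal solution, whose ATP and GTP may silence connections before you record. Clean traces and healthy inhibition cannot exclude this. In rat CA3, a rate of 1% or less can conceal one nearer 4–5%.

Your priority is to interleave your usual solution with one lacking both nucleotides, in separate slices matched for age, temperature, subregion and cell spacing. Aim for roughly 500 directions per condition. Limit pressure and repeated approaches, and watch for rundown. Divide connections by tested directions in each condition, then take the ratio, with intervals allowing for clustering by animal. A clear rise without nucleotides means your usual solution hides connections.

Also fill and trace the cells, since frequent contacts between silent pairs argue against severed axons. Cross-check with voltage imaging if you can.

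The effect's size is uncertain and the spill mechanism unproven, so apply no correction factor. Meanwhile, report a 0.8% detection rate, state your solution, and leave sparseness open.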